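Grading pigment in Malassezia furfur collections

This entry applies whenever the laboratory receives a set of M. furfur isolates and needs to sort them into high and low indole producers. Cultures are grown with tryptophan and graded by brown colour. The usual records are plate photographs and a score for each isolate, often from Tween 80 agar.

Pigmentation reflects strain, carbon and inorganic sulfur as well as nitrogen, so good producers can look weak on Tween 80 agar at up to 0.5 mg/ml tryptophan.

1. Screen on peptone-free mDixon, which supports indole production. Per litre, use 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Omit ammonium too, because it competes as a nitrogen source.
2. Supply 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C. Photograph on days 4 and 8 to catch unsaturated colour.
3. Score colonies and agar against tryptophan-free and uninoculated plates, since pigment spreads and the base is coloured.
4. Retest pale isolates for about ten days on glucose, salts and lipid medium containing sulfate. Browning reveals medium dependence. Evidence is limited, and neither base is proven better.
5. Divide blank-corrected supernatant OD400 by culture OD600 in week-long broth cultures, because poor growth mimics low production.
6. Confirm by LC-MS with and without tryptophan, since pale cultures can still contain indoles.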